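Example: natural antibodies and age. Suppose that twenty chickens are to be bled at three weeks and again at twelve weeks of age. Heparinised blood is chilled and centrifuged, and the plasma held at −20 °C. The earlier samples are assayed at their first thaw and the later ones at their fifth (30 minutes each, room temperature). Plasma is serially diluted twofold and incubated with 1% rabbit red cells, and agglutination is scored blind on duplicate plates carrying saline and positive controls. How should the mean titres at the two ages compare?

The twelve-week samples should have the higher mean titre. Rabbit red cells are agglutinated by natural antibodies, chiefly IgM, which rise as a chick's B cell populations expand and meet gut microbes. At three weeks, maternal antibody has largely waned and the bird's own output is still low.

The unequal thawing deserves a thought, since it coincides exactly with age. To erase the difference, four extra thaws would have to destroy about half the agglutinating activity for every dilution step separating the ages. Antibodies in plasma tolerate a few such cycles well, and two extra hours at room temperature will do little to them. Complement is more fragile, which could matter if lysis were being scored, but agglutination does not require it. Any slight antibody loss would also fall on the older birds' samples, so it could only narrow the gap.

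The expectation therefore holds: plasma taken at twelve weeks should agglutinate the cells out to a greater dilution than plasma taken at three.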